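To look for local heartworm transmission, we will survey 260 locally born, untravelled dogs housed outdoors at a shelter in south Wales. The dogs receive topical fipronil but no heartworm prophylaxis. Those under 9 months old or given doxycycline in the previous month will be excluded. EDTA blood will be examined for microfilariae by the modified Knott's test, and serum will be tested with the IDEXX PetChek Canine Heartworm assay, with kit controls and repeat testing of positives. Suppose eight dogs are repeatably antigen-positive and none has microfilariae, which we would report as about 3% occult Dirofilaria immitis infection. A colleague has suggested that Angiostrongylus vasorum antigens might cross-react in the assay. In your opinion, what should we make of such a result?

Your colleague's concern turns on whether the cross-reaction occurs and whether enough of your dogs carry the worm. Angiostrongylus vasorum releases antigens into the blood that can react in heartworm tests, including PetChek. It is also well established in south Wales, where outdoor dogs can eat infected slugs and snails, and fipronil gives no protection. Only a few percent of your dogs would need to be infected and cross-reacting to explain all eight, which is plausible. Kit controls and repeat testing would not expose this, because the antigen really is in the serum.

Occult heartworm does occur, particularly with single-sex infections in areas of low transmission. However, Welsh summers rarely provide enough sustained warmth for larvae to develop in mosquitoes, and eight infections without any microfilariae, in dogs receiving no preventive, add to the doubt.

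I would read these as probable cross-reactions from A. vasorum and would not report 3% occult heartworm. Test the eight, alongside some negative dogs, with an A. vasorum-specific antigen assay such as Angio Detect and Baermann examinations of three days' faeces. Treat infected dogs and see whether PetChek reactivity clears, preferably using fenbendazole, which should spare adult heartworms. Claim local transmission only with independent evidence, such as worms on echocardiography or species-specific PCR, remembering that negative blood PCR cannot exclude occult infection.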